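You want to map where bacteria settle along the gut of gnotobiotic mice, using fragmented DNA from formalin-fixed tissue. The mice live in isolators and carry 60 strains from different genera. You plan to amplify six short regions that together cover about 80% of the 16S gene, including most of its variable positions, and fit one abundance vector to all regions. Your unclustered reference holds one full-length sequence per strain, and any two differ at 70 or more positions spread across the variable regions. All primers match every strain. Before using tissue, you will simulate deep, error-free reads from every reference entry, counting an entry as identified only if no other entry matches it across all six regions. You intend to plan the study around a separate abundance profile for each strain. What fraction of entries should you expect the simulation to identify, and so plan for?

An entry fails this test only if another entry is identical to it in all six amplified regions. Any two of my sequences differ at 70 or more positions, so every one of those differences would have to fall in the fifth of the gene that I do not read. That is about 300 bases, which could hold them arithmetically. But the differences are spread across the variable regions, and my amplicons include most variable positions. I should retain dozens of differences per pair, and error-free reads require just one.

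Leaving the reference unclustered would matter if it contained near duplicates, as a large public database does. Mine contains 60 sequences from different genera, with a known minimum separation. Two strains might share one short region, but the joint fit can separate them using the other five. All primers match every strain, so no entry loses its distinguishing regions through a mismatch. Real genomes can carry several slightly different 16S copies, but those are absent from the simulation and usually differ far less than these strains do.

Does the result carry over to fixed tissue? Formalin cross-links and fragments DNA, and damaged cytosines can be read as thymines. Short amplicons accommodate the fragmentation, while scattered substitutions are very unlikely to recreate the particular differences that would turn one genus into another. Damage can still reduce yield and make amplification uneven, so a rare strain may fall below detection in some segments. That limits the sensitivity and precision of its profile without making its sequence ambiguous. The isolators also make it unlikely that an unlisted resident will be mistaken for one of my strains.

I expect the simulation to identify 100% of the entries, all 60, and I am close to certain of that. A shortfall would send me looking for an error in the reference file or code. I would run it as designed and plan a separate abundance profile for each strain, leaving the tissue to show where each is plentiful enough to measure.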